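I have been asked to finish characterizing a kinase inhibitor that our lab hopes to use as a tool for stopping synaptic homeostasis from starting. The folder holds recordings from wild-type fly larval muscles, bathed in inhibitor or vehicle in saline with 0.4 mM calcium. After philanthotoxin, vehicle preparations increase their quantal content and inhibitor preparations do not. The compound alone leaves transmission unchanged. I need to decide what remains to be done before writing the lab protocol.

My first thought is to add replicates, but they cannot settle this. A synapse might be induced normally and still be unable to express extra release at 0.4 mM. A normal baseline does not exclude that. Even a total block could disappear at physiological calcium.

So the experiment that matters most is a repeat at 1.5 mM. I need vehicle and inhibitor, each with and without philanthotoxin, at the same magnesium as before. I will use two-electrode voltage clamp, since big potentials add nonlinearly and could conceal a deficit.

For each muscle I will divide mean evoked amplitude by mean miniature amplitude. Then I will compare this quantal content with and without toxin, within each drug condition and calcium level. Halved miniatures call for doubled quantal content. I must also reexamine the inhibitor alone, because reduced baseline release might show only in higher calcium.

Should the two concentrations disagree, I will fill in 0.5, 0.7 and 1.0 mM to find the transition, which could be sharp.

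Next I have to uncouple the incubation from the measurement. Keeping inhibitor present throughout, I will apply toxin at 0.3 mM, change to 1.5 mM and record at once. Induction takes seconds to minutes, so waiting would let it happen in the new bath. Full compensation would argue that the drug had spared induction. I will also apply the inhibitor to GluRIIA mutants, which were induced before dissection. Compensation there in high but not low calcium would point to expression.

If compensation returns and the switch agrees, I will write that the compound makes expression calcium-sensitive. If the block holds everywhere while vehicle controls compensate, I will give that range and leave the stage open. The evidence for recovery comes from a few genetic manipulations of one pathway, so only my own recordings can tell me how this drug behaves.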